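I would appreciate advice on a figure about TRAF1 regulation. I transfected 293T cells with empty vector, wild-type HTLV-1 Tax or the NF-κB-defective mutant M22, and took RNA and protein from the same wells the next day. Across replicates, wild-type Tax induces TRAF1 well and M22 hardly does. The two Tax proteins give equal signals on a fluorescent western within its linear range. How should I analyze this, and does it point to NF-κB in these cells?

In T cells, Tax can become unstable without NF-κB activity, so mutants, inhibitors and dominant-negative IκBα may all reduce induction merely by lowering Tax protein. You used 293T cells and measured equal protein, which removes that explanation.

Go ahead with the direct comparison. Normalize TRAF1 to your reference gene, express it relative to empty vector, and test wild type against M22 using replicate ΔCt values. The result supports NF-κB involvement in 293T cells. Evidence for the instability is mixed, so blot again if you move into T cells.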